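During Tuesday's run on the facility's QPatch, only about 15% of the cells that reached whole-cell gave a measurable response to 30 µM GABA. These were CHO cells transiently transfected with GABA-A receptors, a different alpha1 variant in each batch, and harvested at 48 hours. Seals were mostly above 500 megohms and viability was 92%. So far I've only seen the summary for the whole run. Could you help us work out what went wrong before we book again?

The likeliest cause is low transfection efficiency, because the QPatch catches cells blindly, whether or not they express. Your seals and viability look fine. First, ask for the per-well export and traces, and split the responders by variant, since 15% overall could hide very different batches.

1. If every batch has a few good responders, improve expression. Check a GFP marker by flow cytometry, then optimize transfection, electroporate or enrich by sorting or CD4 beads, aiming for at least 60 to 70% positive. Confirm that beta was included, along with gamma2 if intended.
2. If responders cluster in certain batches, the others either transfected poorly or carry loss-of-function variants. GFP helps separate those, and 1 to 3 mM GABA will reveal shifted variants that 30 µM misses.
3. If responses fade through the run or follow particular pipettes or wells, suspect cell holding time or delivery. Use freshly harvested cells and have the liquid handling checked.
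4. If traces show currents that the summary missed, adjust the cursors and threshold. For uniformly tiny currents, check that the holding potential is well away from chloride reversal.

Before a full booking, run one plate with wildtype and two variants, using fresh GABA at 30 µM and 1 mM. If expression stays low, use stable pools or manually patch GFP-positive cells.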